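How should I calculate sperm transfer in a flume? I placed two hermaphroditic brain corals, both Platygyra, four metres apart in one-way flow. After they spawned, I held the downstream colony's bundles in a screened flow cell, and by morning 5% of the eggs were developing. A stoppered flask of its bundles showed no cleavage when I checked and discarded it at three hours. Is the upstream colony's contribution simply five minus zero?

You discarded the flask at three hours but counted the flow cell next morning. Those eggs had met their parent's sperm, and Platygyra can self after several hours' delay, so the whole 5% could be selfed. Only offspring genotypes identify the father. Type the larvae and both adults at several hundred SNPs, allowing the mother to be the sire. Multiply 5% by the fraction assigned to the upstream colony, whose offspring will carry alleles the mother lacks. Without genotypes, report that its contribution was at most 5% and possibly zero.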